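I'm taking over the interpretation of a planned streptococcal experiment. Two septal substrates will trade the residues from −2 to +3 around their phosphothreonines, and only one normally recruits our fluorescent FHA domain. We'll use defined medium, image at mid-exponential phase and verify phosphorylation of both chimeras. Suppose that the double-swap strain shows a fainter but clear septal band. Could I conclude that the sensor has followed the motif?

An unphosphorylated chimera is the standard objection, and our verification deals with it.

That reading, though, assumes that recognition travels with a short segment. When binding also draws on surrounding structure, or on how much of each partner is exposed, the preference can stay behind after the segment moves.

Both our proteins sit at the septum, so staying and moving would look alike. The original target can continue to recruit weakly after such a swap, while the recipient gains nothing detectable. I could therefore announce a switch while looking at residual binding.

The phosphopeptide alone need not set an FHA sensor's target. I'll replace each chimera's threonine with alanine in turn, checking morphology in our medium. If the band needs only the original target's threonine, nothing has switched.

That would probably reflect an additional contact, a dominant supply of phosphosite, or both. For the first, I'll choose target-specific contacts from whole-protein models and mutate the substrate, the sensor and both, verifying phosphorylation and soluble sensor levels. For the second, I'll ask whether FHA domains with unlike preferences all follow that same protein.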